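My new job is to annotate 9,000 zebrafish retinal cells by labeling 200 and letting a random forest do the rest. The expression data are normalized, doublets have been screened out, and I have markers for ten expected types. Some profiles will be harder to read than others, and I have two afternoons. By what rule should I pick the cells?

I notice an urge to split the difference between the hardest examples and arbitrary ones. But an intermediate rule need not give intermediate performance. Taking only fairly difficult cases probably forfeits both the lessons at the extreme and the breadth of chance. For me that could mean too few scarce neurons and borderline profiles in training, and more misassigned cells afterward.

The tempting version, picking around the 75th percentile of entropy, actually trails random sampling on cleaned data, while picking the maximum beats it. Doublets are the filter's business. I will take two starting cells per type by marker expression and fit the forest on 20 principal components. Then I will run 18 rounds, labeling the ten highest-entropy cells and refitting each time. Anything that looks like two cells gets rejected on its own evidence.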